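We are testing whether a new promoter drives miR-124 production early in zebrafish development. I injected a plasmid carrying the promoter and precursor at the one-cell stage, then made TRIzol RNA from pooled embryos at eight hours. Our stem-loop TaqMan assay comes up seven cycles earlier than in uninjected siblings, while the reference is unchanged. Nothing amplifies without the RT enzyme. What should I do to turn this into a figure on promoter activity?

First establish that the signal is RNA. Injected plasmid can follow RNA through extraction and register in this assay even if your promoter is silent. Leaving out the RT enzyme suppresses most of that artifact too, so your control cannot distinguish them.

Assay each pool after DNase I digestion and after a matched incubation without DNase. Subtract reference Ct from miR-124 Ct to get ΔCt; 2^(ΔCt digested − ΔCt mock) approximates the overestimate. Confirm that digestion abolishes any signal from plasmid alone, then plot digested samples from injected and uninjected embryos.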